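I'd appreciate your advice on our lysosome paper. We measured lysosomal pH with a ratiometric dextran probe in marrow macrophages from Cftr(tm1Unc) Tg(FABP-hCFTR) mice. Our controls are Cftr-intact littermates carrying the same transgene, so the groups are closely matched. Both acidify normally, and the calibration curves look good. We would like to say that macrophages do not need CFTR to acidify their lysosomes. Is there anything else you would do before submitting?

Hold that claim, because your knockout cells probably contain CFTR. This strain's macrophages express the human transgene despite its gut promoter, and matching the controls leaves it in both groups. It could conceal a defect, although functional rescue is unproven.

Repeat the pH measurements using Cftr-null mice without the transgene and their wild-type littermates. First verify the differentiated cells by testing DNase-treated RNA for the disrupted mouse region and for human CFTR, with positive and no-reverse-transcriptase controls. Confirm with an antibody recognizing both species. Only demonstrably deficient macrophages can support your conclusion.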